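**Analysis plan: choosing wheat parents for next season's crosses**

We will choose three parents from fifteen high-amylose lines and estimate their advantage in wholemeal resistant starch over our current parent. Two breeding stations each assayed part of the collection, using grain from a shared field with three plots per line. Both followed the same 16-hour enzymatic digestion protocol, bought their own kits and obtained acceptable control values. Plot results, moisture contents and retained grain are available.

**Comparability.** We will obtain each station's pancreatic α-amylase lot numbers before pooling anything. Lot alone can move wholemeal values about twofold without disturbing controls or purified starch, so a pooled ranking could select parents for the enzyme they happened to receive.

**Measurement.** If lots differ or cannot be traced, one station will mill all retained samples identically and reassay them side by side with one reserved lot. Every run will contain kit controls and stored normal and high-amylose wholemeals. We will not substitute a station adjustment, since that assumes all lines shift alike.

**Confirmation.** All plausible candidates and the current parent will be measured again with a second lot, with other reagents unchanged. For each lot, we will calculate candidate-to-parent ratios and confidence intervals from dry-weight plot values. Unequal shifts can alter these ratios even within a run.

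**Decision.** We will favour lines whose advantage holds under both lots and treat conflicting rankings as unresolved. Both estimates will be reported, because the sparse evidence cannot tell us which lot is nearer the truth.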